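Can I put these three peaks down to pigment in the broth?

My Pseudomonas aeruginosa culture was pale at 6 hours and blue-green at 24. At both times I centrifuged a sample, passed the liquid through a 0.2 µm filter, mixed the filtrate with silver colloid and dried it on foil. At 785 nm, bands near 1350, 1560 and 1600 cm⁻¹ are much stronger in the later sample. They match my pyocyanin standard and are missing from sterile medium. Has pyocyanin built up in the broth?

Best answer: Yes, that is the sensible reading. Spectra and broth colour can disagree when washed bacteria are dried with silver, because drying appears to release their contents. Pyocyanin can then dominate in late exponential phase and be insignificant by the time the broth looks blue-green.

You filtered the cells out before drying, so your spots contain only what was already in the liquid. With the matching standard and clean medium blank, report accumulation of extracellular pyocyanin. For concentrations, calibrate with pyocyanin in the same medium, prepared and dried identically.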